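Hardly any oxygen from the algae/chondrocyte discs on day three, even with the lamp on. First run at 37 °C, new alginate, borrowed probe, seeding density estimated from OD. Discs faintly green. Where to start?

My best bet is too few active algae, given the faint colour, with 37 °C holding them back. Check the probe first, though, since that takes minutes. At 37 °C, air-saturated water should read about 6.7 mg/L and fresh sodium sulfite solution nearly zero.

Then put a disc in a small, sealed, bubble-free vial of fresh medium containing bicarbonate. Stir gently, hold the temperature steady, and record for 15 minutes dark and 15 minutes lit. Repeat with healthy algal stock as a positive control. The difference between slopes is your photosynthesis. If it's substantial in the disc, the algae work, and their oxygen is being consumed or escaping from the open well.

If only the stock responds well, work through these:

- Seeding may be low, because OD conversions vary between strains and instruments. Dissolve a disc in 55 mM sodium citrate and count with a haemocytometer. Next time, start with around 10 million log-phase algae per mL in discs about 1 mm thick.
- Many strains struggle at 37 °C. Let the algae establish in their own gel and medium at 25 °C for several days before pairing them with chondrocyte discs.
- The lamp may be too dim. Measure at disc level and aim for 50 to 100 µmol photons/m²/s, checking that it doesn't warm the plate.
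- Chondrocyte medium is salty for freshwater algae. Acclimate them stepwise over a week, and omit amphotericin and streptomycin, which can harm them.
- Going straight from strontium crosslinking into mammalian medium can slowly kill Scenedesmus. Your strain and bath may behave differently, but if you transfer directly, try discs with and without five minutes in ammonium-free algal medium first.

To separate heat from medium, run algae-only discs for three days at 25 and 37 °C, in both algal and chondrocyte medium, under matched light. Suspect the new alginate only if even the cool discs in algal medium stay pale while a liquid culture grows, and then compare another lot.

If only the warm discs fail, switch to a heat-tolerant species such as Chlorella sorokiniana before spending more chondrocytes.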